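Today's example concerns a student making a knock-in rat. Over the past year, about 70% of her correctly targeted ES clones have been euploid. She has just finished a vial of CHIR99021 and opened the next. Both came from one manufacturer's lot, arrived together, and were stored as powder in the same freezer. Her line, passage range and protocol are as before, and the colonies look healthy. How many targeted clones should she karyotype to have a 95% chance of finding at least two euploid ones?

A hasty answer would discard her 70% because she opened a new vial, and would delay the project to measure it again. Recall when that concern applies. CHIR99021 from a different supplier can double aneuploidy or worse in rat ES cells within a few passages, with no obvious change in growth. In that case you protect the stock and karyotype split cultures first, and doing so for a new lot is a reasonable extension. Her vials, however, share a manufacturer, a lot and a storage history. She is using the same material, so she can plan from her records.

First, take the probability that a targeted clone is euploid to be p = 0.7, and treat the clones as independent.

Second, write down the chance of at least two successes among N clones. It is one minus the chance of none, minus the chance of exactly one, or 1 − (1 − p)^N − Np(1 − p)^(N − 1).

Third, try some values. Three clones yield about two euploid ones on average, but the chance of getting at least two is only 78%. Four clones give 1 − 0.0081 − 0.0756, or about 92%. Five give 1 − 0.0024 − 0.0284, or about 97%. Five is therefore the smallest number that meets her goal.

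Fourth, remember that 70% is an estimate. She should freeze any additional targeted clones as reserves, as she would in any project.

Finally, she makes up the inhibitor at her usual concentration, expands the five clones, and scores G-banded metaphases from each. She writes the supplier and lot beside every result and confirms the karyotype of her chosen clones before injection. She can begin today.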